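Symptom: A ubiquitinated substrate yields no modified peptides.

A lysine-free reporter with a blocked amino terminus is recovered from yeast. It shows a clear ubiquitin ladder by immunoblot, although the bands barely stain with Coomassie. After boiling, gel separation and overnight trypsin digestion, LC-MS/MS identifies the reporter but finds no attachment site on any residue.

Boiling and overnight alkaline digestion are customary, but they can strip ester-linked ubiquitin. Abundant cysteine or serine conjugates can leave enough diglycine to identify, whereas scarce ones may not. Repeat using room-temperature SDS without thiol reductants or iodoacetamide. Carry a charged E2 and its active-site serine mutant alongside, searching for 114.0429 Da on cysteine, serine and threonine. If these standards fail, correct your handling. If they pass, the reporter's site could still be labile. Consider Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C, checking it on the standards because diglycine recovery is untested.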